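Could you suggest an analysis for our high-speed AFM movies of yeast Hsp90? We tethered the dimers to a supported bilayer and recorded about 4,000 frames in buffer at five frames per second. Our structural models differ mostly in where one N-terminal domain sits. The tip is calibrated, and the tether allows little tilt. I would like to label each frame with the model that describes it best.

Build your analysis around simulated scans of a moving dimer. Tethered proteins shift between scan lines, and correlation with static templates rewards matching the resulting ragged outline over the N-terminal domain. Your calibration and limited tilt won't prevent those wrong assignments.

Render many snapshots of each state line by line, randomly perturbing position, tilt and rotation for every line, until they look at least as ragged as your frames. Train a network to name the state and recover the clean image, and test it on held-out simulations. Classify your frames first, then fit only the assigned structure's orientation to each denoised image.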